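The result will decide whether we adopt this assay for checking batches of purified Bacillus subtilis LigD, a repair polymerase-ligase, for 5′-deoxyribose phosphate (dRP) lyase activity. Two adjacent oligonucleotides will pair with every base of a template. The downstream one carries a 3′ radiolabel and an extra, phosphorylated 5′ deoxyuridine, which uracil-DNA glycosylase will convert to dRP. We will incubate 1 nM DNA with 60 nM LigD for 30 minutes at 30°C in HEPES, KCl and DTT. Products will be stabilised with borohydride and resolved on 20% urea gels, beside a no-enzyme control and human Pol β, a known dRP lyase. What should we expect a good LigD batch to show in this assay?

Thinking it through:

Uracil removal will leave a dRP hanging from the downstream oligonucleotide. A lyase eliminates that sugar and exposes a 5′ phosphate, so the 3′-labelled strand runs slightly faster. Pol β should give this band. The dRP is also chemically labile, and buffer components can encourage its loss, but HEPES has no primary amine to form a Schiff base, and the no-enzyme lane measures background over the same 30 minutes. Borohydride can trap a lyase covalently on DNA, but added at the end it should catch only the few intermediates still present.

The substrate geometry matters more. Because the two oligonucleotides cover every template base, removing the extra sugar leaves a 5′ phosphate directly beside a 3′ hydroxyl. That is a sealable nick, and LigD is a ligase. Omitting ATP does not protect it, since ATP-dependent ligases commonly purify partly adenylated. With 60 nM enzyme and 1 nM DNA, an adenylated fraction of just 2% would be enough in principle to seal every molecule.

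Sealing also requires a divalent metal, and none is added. Stray metal might outnumber the DNA molecules, but occupancy of the catalytic site depends on binding affinity, and traces lie far below the concentrations that ligases normally need. Little label should move into a longer strand.

The remaining question is whether LigD can release dRP with neither metal nor nucleotide present. The elimination itself uses neither. Their absence would stop the polymerase, which could matter if the enzyme had to fill a gap before engaging the sugar. Here the upstream end already abuts the downstream duplex, and the dRP comes from an extra, unpaired residue. The substrate thus has the structure that gap filling would have produced, and an idle polymerase costs nothing.

The assay can go ahead in the stated buffer. A good batch should very likely shift a clear share of the label from the stabilised dRP band into a slightly faster band that runs level with the Pol β product. Activity is the amount by which that conversion exceeds spontaneous loss in the planned no-enzyme lane.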